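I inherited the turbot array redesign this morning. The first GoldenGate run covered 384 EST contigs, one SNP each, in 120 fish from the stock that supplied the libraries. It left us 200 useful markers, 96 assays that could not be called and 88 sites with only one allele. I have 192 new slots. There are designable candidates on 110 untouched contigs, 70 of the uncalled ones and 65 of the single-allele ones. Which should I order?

My instinct is to pool the 135 disappointments and sort by design score. But what did each result tell me? An uncalled assay probably hit an intron or a variant beneath an oligo, which says little about sites further along. A clean call with one allele suggests that the alignment misled us, and I would be trusting those same reads again. Design scores won't catch that. With 120 fish from the discovery stock, I can hardly blame sampling.

So I'll take the 110 untouched contigs and all 70 uncalled ones, keeping clear of the old oligo positions. Only the last 12 slots go to single-allele contigs, preferably at sites with three or more minor-allele reads from different fish.

Our yield was 200/384, or about 0.52. I'll assume that for 180 slots and two-thirds of it for the other 12, giving 180 × 0.52 + 12 × 0.35, or roughly 98 markers.

That discount is thinly supported, so when the calls arrive I'll work out success and polymorphism rates for each group, with binomial intervals.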